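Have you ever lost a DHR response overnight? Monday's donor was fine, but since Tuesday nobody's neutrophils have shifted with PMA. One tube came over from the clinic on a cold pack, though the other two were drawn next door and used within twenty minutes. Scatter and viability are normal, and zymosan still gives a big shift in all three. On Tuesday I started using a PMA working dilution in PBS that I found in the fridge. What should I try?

The PMA from the fridge is almost certainly the problem. It loses activity in aqueous solution and sticks to plastic, and the failure began the day you switched. The zymosan response shows that the cells, DHR and cytometer all work, and the cold pack can't explain the two fresh samples.

Make a new dilution from a frozen DMSO stock just before use, then run one fresh donor with DHR in four tubes:

- An unstimulated tube with matched DMSO sets the baseline.
- The fridge dilution should fail again.
- Fresh PMA, at your usual dose or about 100 nM for 15–20 minutes at 37°C, should shift nearly all the neutrophils.
- Zymosan confirms that the assay worked that day.

If fresh PMA works, discard the fridge tube. If it also fails, check the dilution arithmetic and try a new vial or an aliquot that works in a neighbouring lab, since the stock itself may have deteriorated. Zymosan can serve as your positive control meanwhile, although its values aren't interchangeable with PMA's.

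For the future, keep small single-use aliquots in dry DMSO at −20°C or below, protected from light, and throw away aqueous leftovers each day. Treat the PMA results since Tuesday as invalid and repeat those donors, telling the clinic if any result has already gone out.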